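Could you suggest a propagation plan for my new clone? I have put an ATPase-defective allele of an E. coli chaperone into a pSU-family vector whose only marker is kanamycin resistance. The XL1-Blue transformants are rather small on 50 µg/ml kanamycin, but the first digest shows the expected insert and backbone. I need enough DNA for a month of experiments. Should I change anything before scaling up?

Keep your usual kanamycin dose. Milder selection matters when a burdensome insert sits in a pSU8 or pSW vector with the Tn9 cat gene. There, routine chloramphenicol can favour host IS10 landing just upstream of cat, adding 1.3 kb to the backbone. Your vector has only a kanamycin marker, so that reason for lowering the dose is absent.

Streak the correct clone, grow a single colony at 50 µg/ml, and freeze a stock early. Keep passages few, since difficult inserts can still suffer deletions. Then digest the large preparation and sequence the allele.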